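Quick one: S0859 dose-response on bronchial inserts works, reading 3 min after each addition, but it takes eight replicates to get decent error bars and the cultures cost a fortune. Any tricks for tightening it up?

I'd first check whether three minutes is long enough. The current can take longer to settle after bicarbonate uptake is blocked, and in human bronchial cultures S0859 first causes a small transient rise, possibly through calcium-activated chloride channels, that can mask early inhibition. Reading on a slope turns small differences in timing into scatter. In a cumulative series, it also makes the drug look less potent. See whether your existing traces show a hump or are still falling at each reading, then follow one mid-range dose for 15 minutes. If it hasn't settled by three, switch to a plateau rule, such as less than 1% change per minute once any hump has passed, and average the last 30 seconds. If unsure how long the hump lasts, add S0859 to one insert after CFTRinh-172 and time it.

If the traces have already settled, differences between inserts are the likelier cause. Express each response as a fraction of that insert's own stable stimulated current before S0859. Match inserts for donor, passage, age and time since feeding, and set a resistance cutoff beforehand. Include a vehicle time control each day, because rundown looks like inhibition, especially in longer runs.

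Five cumulative concentrations, say 1, 3, 10, 30 and 100 µM, should keep the run manageable, though the highest is prone to off-target effects. Use single-use DMSO aliquots, keep total DMSO to about 0.2% or less, and avoid storing aqueous dilutions, as lipophilic compounds can be lost to plastic. Hold temperature and gassing steady, since both move bath pH.

If the response is simply small, try 10 to 20 µM basolateral bumetanide first to remove much of the chloride secretion and its variability. That changes the condition you're measuring, so don't pool those runs with the old ones.

You may also gain precision without spending any cultures. Refit your existing curves together in a mixed model with a shared slope, letting each insert have its own maximum response. Then use the remaining scatter to see whether three or four inserts per donor would do. Any savings are best spent on another donor, since replicate inserts only tell you about the one they came from.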